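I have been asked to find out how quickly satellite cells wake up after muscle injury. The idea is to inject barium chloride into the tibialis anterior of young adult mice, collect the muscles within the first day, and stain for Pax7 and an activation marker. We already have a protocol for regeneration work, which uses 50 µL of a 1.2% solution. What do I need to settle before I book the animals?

An early count includes only the satellite cells that the injection leaves detectable. At 18 hours, even 10 µL of 1.2% barium chloride roughly halves their number, and 50 µL leaves far fewer still. Our protocol would have me timing activation in a heavily depleted population. Its good regeneration record can't reassure me, because proliferation is similar with either volume by day four.

So my main change is to inject 10 µL, at the same concentration, in sterile demineralised water. The extra loss might come from the fluid or from the fivefold barium dose, but I am cutting both and will keep more cells either way.

I must watch for spared patches, since their cells add to the count and may still be resting. I'll section at several levels and score those patches apart from damaged tissue. If coverage is poor, I'll work on needle placement first.

I also need uninjured controls and absolute counts beside my percentages, because my timing will describe only the remaining cells. I'm writing 10 µL into the protocol.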